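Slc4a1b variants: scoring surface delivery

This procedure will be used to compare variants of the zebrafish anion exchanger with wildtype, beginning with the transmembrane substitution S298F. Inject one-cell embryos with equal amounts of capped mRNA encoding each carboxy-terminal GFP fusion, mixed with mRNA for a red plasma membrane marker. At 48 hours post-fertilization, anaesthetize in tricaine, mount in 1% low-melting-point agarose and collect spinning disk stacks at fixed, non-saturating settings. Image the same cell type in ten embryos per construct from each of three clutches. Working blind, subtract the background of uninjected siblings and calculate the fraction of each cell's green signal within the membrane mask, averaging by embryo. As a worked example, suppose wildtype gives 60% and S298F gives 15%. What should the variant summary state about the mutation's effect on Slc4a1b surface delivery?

Scoring the membrane fraction within each cell allows for differences in injected dose and brightness, so the constructs can be compared directly: 15% divided by 60% is 0.25. Could the GFP tag itself hinder folding or delivery? Both constructs carry the same tag, and the wildtype fusion reaches the membrane well. To create this difference, GFP on the cytoplasmic tail would have to selectively trap a protein with an otherwise harmless transmembrane substitution, which is unlikely. The summary should state that S298F strongly impairs Slc4a1b surface delivery, reducing the plasma membrane fraction of the GFP fusion from 60% to 15%, one quarter of the wildtype level.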